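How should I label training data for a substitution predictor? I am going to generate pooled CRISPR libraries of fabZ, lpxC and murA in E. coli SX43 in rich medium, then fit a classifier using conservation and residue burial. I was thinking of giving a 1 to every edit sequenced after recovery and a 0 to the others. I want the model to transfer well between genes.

Labelling at recovery is the usual approach, but some of your positives would disappear with further growth. Expect the most in fabZ, so your model would inherit a gene-dependent excess of positives relative to later sampling. Passage all three libraries about 15 more generations, when dropout largely levels off, and equalise reads per variant. These labels are workable, though not shown to reflect viability better; a zero could be a living slow grower. Keep the recovery counts to mark late dropouts, and train on detection at the shared 15-generation endpoint.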